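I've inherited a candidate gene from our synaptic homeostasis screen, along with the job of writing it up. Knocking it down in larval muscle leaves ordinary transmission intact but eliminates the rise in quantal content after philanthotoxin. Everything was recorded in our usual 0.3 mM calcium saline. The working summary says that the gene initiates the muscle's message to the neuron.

I can't sign off on "initiates" yet. Even a muscle knockdown can leave induction intact and merely prevent its expression in scarce calcium. My first job is to voltage-clamp knockdowns and controls, treated and untreated, at 1.5 mM with the same magnesium. If halving the minis now doubles quantal content (mean evoked over mean mini), compensation is back. Then I'll treat at 0.3 mM, jump to 1.5 mM and record at once, where full compensation would support intact induction. Until then, induction and the requirement at physiological calcium both remain untested.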